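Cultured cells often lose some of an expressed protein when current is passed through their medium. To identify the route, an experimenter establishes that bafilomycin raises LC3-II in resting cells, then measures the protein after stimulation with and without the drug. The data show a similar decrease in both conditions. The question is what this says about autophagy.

These measurements arise from a balance of production and removal. LC3-II forms with autophagosomes and is degraded in lysosomes, so inhibiting lysosomal acidification makes it accumulate.

Let B and V be loading-normalized LC3-II with bafilomycin and vehicle. The pilot establishes only that:

D(sham) = B(sham) − V(sham) > 0.

The protein, however, disappears under stimulation. Excluding autophagy requires inhibition during that period, for which the evidence is:

D(stim) = B(stim) − V(stim).

The first difference cannot substitute for the second, because stimulation can abolish most of the accumulation. How widely this happens is poorly established, so measure all four terms in the expressing cells, with drug continuously present. Since accumulation could resume afterward, sample every dish when stimulation ceases.

The retained fraction is D(stim)/D(sham). Near one, it supports the block, and persistent protein loss argues against autophagy. Well below one, beyond replicate noise, it leaves that inference unsupported. Because LC3-II reflects both formation and removal, a low fraction cannot prove restored degradation either. Another blockade, verified under stimulation, is then needed.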